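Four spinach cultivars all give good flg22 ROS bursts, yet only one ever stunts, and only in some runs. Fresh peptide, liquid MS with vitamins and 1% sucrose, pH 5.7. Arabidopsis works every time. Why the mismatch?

I'd suspect the sucrose first. The ROS bursts show that all four cultivars perceive flg22, but 1% sucrose can hide stunting in poppy, perhaps by offsetting the cost of defence, and spinach may be similar. Arabidopsis stunts despite sucrose, so it only validates your peptide. Compare mock and flg22 in 0% and 1% sucrose, keeping everything else identical. If stunting becomes reproducible without sugar, retest all four that way.

The spinach may also grow too poorly to show inhibition, as it dislikes waterlogging and high ammonium. Weigh some mocks at transfer and at harvest. If they haven't gained severalfold, or look glassy or have brown roots, compare your medium with half-strength MS, using shallow liquid, gentle shaking and shoots clear of the surface, at about 20 °C.

If the mocks grow well but vary widely, uneven germination may be hiding the effect. Remove the pericarp or presoak the seed, germinate excess at 15 to 18 °C, and pick about 20 seedlings per treatment with matching radicles. Discard cloudy wells, since spinach seed is hard to sterilise.

If growth is both strong and even, the larger seedlings may be exhausting the peptide. Try 1 µM in 2 to 3 mL, replaced every two days, and measure roots separately.

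Work this out on the cultivar that sometimes responds, plus one other. Should healthy seedlings still not stunt without sucrose, use ROS or defence gene induction as your readout, because perception doesn't always carry a growth cost.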